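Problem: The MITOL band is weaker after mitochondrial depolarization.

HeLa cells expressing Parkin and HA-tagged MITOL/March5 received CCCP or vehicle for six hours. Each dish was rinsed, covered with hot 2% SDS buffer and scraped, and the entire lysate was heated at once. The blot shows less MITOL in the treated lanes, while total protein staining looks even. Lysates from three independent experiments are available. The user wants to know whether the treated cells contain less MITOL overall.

Assessment: A weak MITOL band needs special care when it comes from the mitochondrial pellet of a detergent-free homogenate. Despite its four transmembrane segments, a substantial share of tagged MITOL can detach during fractionation and appear in the cytosolic fraction. Continued extraction by the ATPase p97/VCP is a plausible but unproven cause, which is why the inhibitor NMS-873 is added to lysis buffers for that work.

These cells went straight into hot SDS. That denatures p97, and no fraction was separated or discarded. MITOL enters the same sample whether it was in a membrane or free. Ordinary quantitative blotting is appropriate, with no p97 inhibitor.

Procedure:

1. Shear the DNA so that the lysates pipette evenly, and measure protein with an assay compatible with the buffer.
2. Run a dilution series of the vehicle lysate to find a loading range in which the HA signal is proportional to the amount loaded.
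3. Load equal protein from each treated sample and its matched vehicle sample on the same gel.
4. After transfer, record a total protein stain. Probe for HA and take an unsaturated exposure.
5. Subtract background, then divide each MITOL signal by the total protein signal in its lane. Avoid normalizing to TOM20, which can itself be degraded when Parkin is active.
6. Calculate relative abundance as the normalized treated signal divided by the normalized vehicle signal. Report the ratio from each experiment, with the mean and spread.

Interpretation: A ratio consistently below one means that treated cells contain less tagged MITOL of the usual size per unit of protein. Inspect the upper part of each lane for modified forms before calling this a fall in the total. If the signal has not simply shifted upward, accept the decrease and report it as a change in abundance.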